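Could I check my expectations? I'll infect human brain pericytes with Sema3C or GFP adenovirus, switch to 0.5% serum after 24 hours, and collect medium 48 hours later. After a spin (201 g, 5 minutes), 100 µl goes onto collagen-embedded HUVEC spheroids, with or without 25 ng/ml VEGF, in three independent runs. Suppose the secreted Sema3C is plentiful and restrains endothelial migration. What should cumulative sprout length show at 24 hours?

A Sema3C molecule made in this experiment is secreted into low-serum medium and waits there at 37 °C for anything from minutes to two days. During that time, furin-type enzymes or metalloproteases may cleave it, and some cleaved forms are less active. However, the pericytes keep adding fresh protein, and processing would have to inactivate most of a plentiful supply to erase the response. That is unlikely given the stated inhibitory activity. The gentle spin then removes detached cells while leaving soluble protein in place.

Once on the gel, the molecule is diluted, perhaps roughly five- to tenfold depending on gel volume, and must diffuse to the spheroids. Collagen pores are far larger than the protein, so it should travel a millimetre in a few hours, as a rough estimate. VEGF arrives somewhat sooner, but sprouts extend throughout the day. Tip cells should therefore meet Sema3C for most of their growth, with neuropilin and plexin signalling weakening their adhesion and protrusion.

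The HUVECs also receive whatever else is in the medium, including pericyte factors, spent nutrients and some residual adenovirus, which this spin will not pellet. The medium change removes most of the inoculum, a standard replication-defective vector does not multiply in pericytes, and the GFP medium has the same history. These passengers may shift the baseline, but they are unlikely to create or conceal a substantial difference between the two media.

Cumulative sprout length at 24 hours should be lower with Sema3C medium than with GFP medium. VEGF should raise sprouting clearly in the GFP control, and Sema3C should blunt that rise, giving the largest absolute difference in the VEGF-treated pair. Without VEGF, a smaller reduction is expected, which may be hard to resolve if basal sprouting is already sparse.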